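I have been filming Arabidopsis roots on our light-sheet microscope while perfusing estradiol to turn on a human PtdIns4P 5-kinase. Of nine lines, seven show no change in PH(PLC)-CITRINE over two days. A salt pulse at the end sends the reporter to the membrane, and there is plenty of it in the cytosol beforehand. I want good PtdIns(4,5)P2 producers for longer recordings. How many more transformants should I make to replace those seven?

Make none yet, because those seven may be strong producers. This reporter can miss nearly the whole kinase-driven rise, and neither spare reporter nor a salt response proves otherwise. Measure all nine lines and the parent, induced and mock-treated, in triplicate, by ³²P labeling and thin-layer chromatography or by phosphoinositide mass spectrometry. Choose those with normal mock levels whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio climb reproducibly more than the parent's. Then film PH(FAPP1) in a second color. Its departure from the plasma membrane supports PtdIns4P consumption, although it cannot quantify the product.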